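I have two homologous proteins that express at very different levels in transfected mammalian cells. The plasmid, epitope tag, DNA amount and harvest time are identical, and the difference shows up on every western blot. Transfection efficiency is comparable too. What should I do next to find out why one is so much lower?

Put both genes into a second vector whose 5′ untranslated region differs from your current one before pursuing any mechanism. Identical plasmids need not have identical effects: one coding sequence may be severely limited while its homolog does well, with all your controls looking normal.

Carry over the tags and Kozak sequences, run old and new constructs side by side, and divide the weak protein's loading-corrected signal by the strong one's for each vector. Should the difference vanish, neither protein is inherently a poor expresser. Should it remain, examine transcript levels and degradation.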